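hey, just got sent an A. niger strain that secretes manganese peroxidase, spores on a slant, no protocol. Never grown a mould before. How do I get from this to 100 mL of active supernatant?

Grow fresh spores, then shake them in a maltose medium with added protein for three to four days. Ask the sender about the promoter, selection, protease deficiency and nutritional requirements, as I'm assuming the common maltose-induced glaA promoter.

Streak onto potato dextrose agar and grow at 30 °C for about five days, until black. Handle spores in a biosafety cabinet, since they spread easily and shouldn't be inhaled, and follow your local GMO rules. Scrape them into 10 mL sterile saline with 0.05% Tween 80, filter through Miracloth and count. Freeze some in 20% glycerol at -80 °C.

Prepare two 500 mL flasks, each with 100 mL Aspergillus minimal medium containing 5% maltose and 0.5% casamino acids. Start at pH 4.5 if the strain is protease-deficient. Otherwise use 100 mM MES at pH 6 and keep the pH above 5, because acid favours proteases. After autoclaving the medium, give one flask 5 g/L filter-sterilised hemoglobin and the other 5 g/L soy protein or 7.5 g/L skim milk, from a 50 g/L stock autoclaved for 15 minutes. The mould can make its own heme, so plain protein can match hemoglobin while hemin alone may do nothing. Strains differ, so compare your flasks, and if the heme-free one lags, try adding 0.5 g/L hemin from a fresh stock in dilute NaOH. Inoculate at 10^6 spores per mL and shake at 25 °C and 200 rpm. Little balls of mycelium are normal.

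From day 2, assay daily at 270 nm in 50 mM malonate at pH 4.5 with 1 mM MnSO4 and 0.1 mM peroxide. Include a blank without manganese, since heme and protein give background. When activity levels off, pass the culture through Miracloth, spin, filter at 0.22 µm and freeze in aliquots.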